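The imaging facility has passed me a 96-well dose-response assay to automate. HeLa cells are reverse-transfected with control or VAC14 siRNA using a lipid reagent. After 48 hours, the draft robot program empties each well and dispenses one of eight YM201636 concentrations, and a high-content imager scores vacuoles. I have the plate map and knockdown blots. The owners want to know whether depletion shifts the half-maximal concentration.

Running the program as written could give me curves plotted against concentrations the cells never received. The tips leave liquid in each well, that liquid carries transfection reagent, and YM201636 can readily come out of solution in its presence. Potency could look too low, and uneven residue could create or hide a shift. I cannot assume that 48 hours has removed the risk.

The essential edit is at least three wash cycles before dosing. Each will gently dispense warm, drug-free complete medium, rock the plate, and aspirate, with prompt refilling so that nothing dries. Every well gets this, including vehicle wells. The dilution series will use fresh medium, clean tips, and a clean reservoir.

I will add mock-transfected and untransfected wells across the series, because simply detecting vacuoles would miss a partial loss. I will also schedule brightfield images after dosing and before the final scan, to compare particles with transfected vehicle wells. Three cycles is a working precaution that has not been optimised, so crystals or a weaker mock response will mean adding cycles before I raise any concentration.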